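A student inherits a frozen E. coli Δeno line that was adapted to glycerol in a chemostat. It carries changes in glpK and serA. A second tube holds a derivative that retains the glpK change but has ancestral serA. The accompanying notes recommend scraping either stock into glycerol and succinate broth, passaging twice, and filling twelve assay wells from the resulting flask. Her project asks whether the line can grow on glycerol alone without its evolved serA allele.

She should streak both stocks and grow her starters on xylose plus succinate, leaving glycerol out until the assay.

Question 1: Why should she abandon a broth in which both strains grow?

Answer: It can still select. Many serA changes relieve feedback inhibition, and each passage with glycerol lets such mutants gain ground. All twelve wells could inherit them and agree on the wrong answer.

Question 2: How should she prepare the test?

Answer: She should grow about eight verified colonies per strain separately in M9 with 40 mM succinate and roughly 5 to 10 mM xylose, an unoptimized starting range. After three washes in carbon-free M9, she should inoculate M9 with 20 mM glycerol at OD600 0.01, include supplemented controls, and follow individual curves for at least five days.

Question 3: What would show that the allele matters?

Answer: The parent should grow consistently, while the derivative grows only when supplemented. Xylose is not proven for every background, so any derivative that grows needs its whole serA gene sequenced. If that is unchanged, she should retest isolates and sequence their genomes.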